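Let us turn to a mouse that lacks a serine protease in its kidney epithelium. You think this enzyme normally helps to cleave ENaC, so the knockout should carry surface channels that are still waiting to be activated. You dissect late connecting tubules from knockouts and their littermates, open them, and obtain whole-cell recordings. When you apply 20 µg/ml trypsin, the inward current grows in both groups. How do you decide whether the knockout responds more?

Most of you would wait for the current to settle. Unfortunately, the response generally crests after three to five minutes and then sinks, so patience costs you signal. Worse, current in this segment rises even when you add nothing. Give a weak responder extra time, and you collect extra drift.

Let the clock decide instead. Wash amiloride out and back in every two minutes, taking the difference as that cycle's ENaC current. Start trypsin at zero. Divide the value at plus three minutes by the value at minus one. Then do exactly the same in other cells with a mock solution change, matching genotype and segment. Subtract their average ratio from each treated cell's ratio, and compare the genotypes on what remains.

Keep recording beyond five minutes and plot both curves, because cleavage should pull rapidly away from the slow background rise. These times come from a single laboratory, so check the peak in pilots first. And remember that you have measured the current trypsin can recruit, which does not tell you the fraction of incompletely cleaved channels.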